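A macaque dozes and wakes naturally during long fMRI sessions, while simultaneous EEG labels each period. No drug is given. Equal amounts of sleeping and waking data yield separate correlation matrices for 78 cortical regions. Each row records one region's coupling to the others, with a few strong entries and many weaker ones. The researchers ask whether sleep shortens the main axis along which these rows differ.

Most people would first embed the matrices using default settings. Yet keeping 10% of a row leaves about eight entries, erasing changes among the rest. Normalized angle, 1 − arccos(c)/π, then turns cosine similarities of 0 and 0.5 into 0.5 and 0.67, shrinking their gap threefold. Both operations could conceal a change in gradient range (maximum minus minimum). It follows that each should be relaxed by design: run cosine at 10%, and normalized angle at 10%, 50% and 90%. Alpha matters little, so keep 0.5. This mechanism is unproven, so compare sleep effects across all four, using connected graphs.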